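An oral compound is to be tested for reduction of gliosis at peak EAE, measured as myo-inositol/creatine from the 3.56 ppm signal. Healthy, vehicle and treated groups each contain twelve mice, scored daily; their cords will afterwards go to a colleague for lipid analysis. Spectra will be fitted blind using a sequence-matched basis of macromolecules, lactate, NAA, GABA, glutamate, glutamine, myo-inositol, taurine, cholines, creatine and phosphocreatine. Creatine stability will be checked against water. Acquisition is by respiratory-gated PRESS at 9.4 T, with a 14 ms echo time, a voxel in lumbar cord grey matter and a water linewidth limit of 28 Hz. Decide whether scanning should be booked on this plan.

The voxel sits in lumbar grey matter, so a basis that serves well in forebrain needs a second look. What else resonates near 3.56 ppm there? Glycine gives a singlet at about 3.55 ppm, and as a major inhibitory transmitter of the cord it is several times more concentrated in spinal grey matter than in cortex. It is absent from the basis.

Could the acquisition separate it anyway? At 9.4 T, 0.01 ppm is about 4 Hz, against an accepted linewidth of up to 28 Hz. The short echo time preserves both signals. Myo-inositol's other resonances constrain the fit somewhat, but with no glycine component available, much of that singlet is likely to be counted as myo-inositol.

A constant contribution would mainly dilute the percentage change. But can glycine be assumed constant at peak EAE? Inflammation and injury to inhibitory interneurons could alter it. A fall could mask a rise in myo-inositol, while a compound that preserved those neurons could appear to worsen gliosis. The direction and size are uncertain, so the healthy and vehicle groups cannot simply subtract it out.

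The other obvious worries are covered. Gating limits respiratory motion, macromolecules are modelled, blinding protects the fitting, and the water reference should expose a substantial creatine change, allowing for oedema. None addresses the numerator, and with the cords going for lipid analysis, no tissue measurement is planned that would reveal the mistake.

Is adding glycine enough? Possibly, but the two estimates may trade off against each other at this linewidth. That can be tested without animals.

I would hold the booking, add glycine to the basis, and fit simulated spectra at realistic noise and linewidths up to 28 Hz, varying the two metabolites independently. If myo-inositol is recovered with an error well below the expected treatment effect, book with the amended basis. If it is not, book only once the protocol includes an acquisition that separates them, such as TE-averaged PRESS, which suppresses coupled myo-inositol relative to the glycine singlet.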